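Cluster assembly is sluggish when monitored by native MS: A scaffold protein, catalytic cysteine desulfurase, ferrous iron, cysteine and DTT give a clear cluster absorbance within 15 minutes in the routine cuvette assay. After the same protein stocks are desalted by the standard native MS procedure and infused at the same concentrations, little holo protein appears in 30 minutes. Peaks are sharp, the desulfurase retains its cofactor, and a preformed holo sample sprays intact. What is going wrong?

Most likely the ammonium acetate used for desalting is inhibiting the reaction, since your controls argue against cofactor loss or cluster damage in the source. Acetate slows the bacterial desulfurase IscS and assembly on IscU, though the mechanism is uncertain. Exchange both proteins into 200 mM ammonium formate at pH 8.0, or for another system, assay each volatile buffer. Keep about one desulfurase per fifty scaffolds, because extra enzyme builds up obscuring sulfur adducts.

Ordinary ammonium acetate also barely buffers near pH 7, so cysteine hydrochloride and acidic iron stocks can push it lower, slowing both the desulfurase and thiolate binding to iron. In either buffer, neutralize the cysteine, measure the pH of the complete mixture, and adjust with ammonia.

Oxygen is the other strong candidate, because bench desalting aerates the stocks, and assembly can fail under conditions that a finished cluster briefly survives. Equilibrate columns and buffers in the glovebox, restore the DTT, and load a gastight syringe there, using flushed PEEK or silica lines.

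To distinguish these, run the anaerobic cuvette assay with the desalted proteins in the original buffer, the exact MS mixture and formate. If only the MS mixture is very slow, its buffer is responsible. If all are slow, suspect oxidized thiols or protein lost on the column, so reduce the stocks again and remeasure their concentrations, especially the desulfurase. If all are fast, look for air entry or a lower temperature during infusion. Even formate is slower than Tris/NaCl, so compare MS rates only within that buffer.

Should continuous monitoring remain sluggish, assemble in the routine buffer and rapidly desalt timed aliquots anaerobically just before spraying.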